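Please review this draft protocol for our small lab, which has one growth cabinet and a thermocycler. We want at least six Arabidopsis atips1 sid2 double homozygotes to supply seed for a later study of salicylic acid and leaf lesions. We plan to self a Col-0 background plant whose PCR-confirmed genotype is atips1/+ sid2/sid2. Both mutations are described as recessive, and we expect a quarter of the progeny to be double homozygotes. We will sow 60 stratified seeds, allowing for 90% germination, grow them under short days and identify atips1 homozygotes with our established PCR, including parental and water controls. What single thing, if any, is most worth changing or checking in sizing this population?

I need six double homozygotes from 60 seeds. The parent is already homozygous for sid2, so only atips1 segregates and linkage between the two cannot alter the expected quarter. With 90% germination, each seed has a 0.225 chance of giving a plant I want. That makes 13.5 on average, with a standard deviation of about 3.2, and the binomial chance of five or fewer is roughly 0.4%. Ordinary bad luck is well covered.

If I still ended up short, the likeliest cause would be that atips1 homozygotes were underrepresented, since being recessive does not guarantee normal survival. The gene encodes a myo-inositol phosphate synthase, and inositol matters in embryo development. As I recall, though, the single mutants are viable and fertile despite some abnormal cotyledons and seedling growth, with severe embryo lethality requiring loss of further family members. Even if I lost a quarter of the homozygotes on top of the germination allowance, I would expect about ten and reach six about 95% of the time. Losing half would make the population marginal, but I have no reason to expect that.

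Could lesions stop the plants from setting seed? My recollection is that they are promoted by long days or strong light and depend on salicylic acid. Short days and the sid2 background should therefore both protect these plants. Short days will delay flowering, but that costs time without reducing the number recovered.

Suppressed lesions would make picking homozygotes by eye unreliable, but I am identifying them by an established PCR with parental and water controls, and the parent's genotype is confirmed. About 54 young plants is also a manageable number for one cabinet and a thermocycler.

The risk of falling short is small, and I see nothing in the sizing worth changing. I would sow the 60 seeds as planned.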